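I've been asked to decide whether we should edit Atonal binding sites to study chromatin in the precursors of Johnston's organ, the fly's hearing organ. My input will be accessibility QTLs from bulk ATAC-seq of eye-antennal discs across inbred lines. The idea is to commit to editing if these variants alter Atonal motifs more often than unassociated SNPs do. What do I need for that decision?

A quick negative across all peaks could make me drop Atonal wrongly. In this disc, pooled testing misses motifs that emerge within individual populations' accessible regions. Besides pooling, I'll take region sets from a separate single-cell ATAC atlas, including the antennal sensory precursors, and compare motif disruption between QTLs and control SNPs lying in the same set. My correction must cover all the motifs and sets I examine. If Atonal appears only there, I'll call it a candidate, and recommend editing provided the real sets add clearly more motif families than shuffled ones.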